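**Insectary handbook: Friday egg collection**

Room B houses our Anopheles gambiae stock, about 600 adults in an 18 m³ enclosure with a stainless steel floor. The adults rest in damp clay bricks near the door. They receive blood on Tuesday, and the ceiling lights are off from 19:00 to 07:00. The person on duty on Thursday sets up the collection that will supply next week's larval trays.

The usual practice is to leave a wet dish in total darkness. In an enclosure like ours, many eggs can then land on the steel, probably because it resembles water.

1. Cover a soaked sponge with filter paper in a 16 cm dish. The sponge keeps the paper wet overnight.
2. Put it beside the bricks before dusk, so females have little distance to search.
3. **Point a dim, cool lamp at the dish and leave it on until morning.** This singles out the dish, which general twilight does not. Use the faintest light that shows it, and keep spill off the steel.
4. Use an untimed socket, so the lamp stays on when the ceiling lights go off.
5. On Friday, remove the dish, turn off the lamp and inspect the floor. The practice rests on limited experience, so stray eggs are your cue to adjust the light.
6. Three days later, score about 200 eggs for hatching to confirm viability. An established colony can reach 85–90%.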